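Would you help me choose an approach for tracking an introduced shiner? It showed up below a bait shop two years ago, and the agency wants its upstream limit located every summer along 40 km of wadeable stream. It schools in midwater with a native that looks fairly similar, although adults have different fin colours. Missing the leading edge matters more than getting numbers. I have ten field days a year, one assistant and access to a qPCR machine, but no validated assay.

I'd combine snorkelling with targeted seining, with adults confirmed in the hand, and spend most of the effort around and above the last known occurrence. eDNA could be more sensitive, but without validation you couldn't trust a negative or rule out cross-reaction with the native.

1. Go at low summer flow, ideally while fin colours are strongest. Use a seine about 4 to 6 m long with 3 mm mesh, in pools and slow runs.
2. Spend one day at occupied sites, including sparse ones, practising identification and estimating detection per snorkel pass and per haul. Snorkel first, because seining disturbs the habitat.
3. Use three days to bracket the limit, sampling every 2 to 3 km and working from upstream down to avoid moving fish.
4. Use four days to sample every 250 to 500 m above the highest detection, with a slow upstream snorkel pass and about ten hauls per site. Continue until five consecutive sites are blank, restarting the count at every find.
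5. Keep two days for tributary mouths, pools below barriers and fishing access points farther up, since bait buckets can start separate populations.

Photograph fish in a clear viewing box, and keep vouchers and fin clips in 95% ethanol from the leading edge. Sequencing can settle doubtful juveniles, though mitochondrial barcodes won't identify hybrids. Report the limit as the highest confirmed site, together with the effort above it.

Snorkelling often finds midwater minnows that a small seine misses, even with visibility down to about 1 m, since cloudy water hurts seining too. That may not hold for your shiner, so check on the practice day. If it does and you can reliably separate adults underwater, make it your main search, but confirm sightings by net. Otherwise, or below 1 m visibility, rely on the seine. Backpack electrofishing is better where boulders or wood snag the seine.

I'd add eDNA once you can validate an assay against local tissue from both species and water from known positive and negative sites. It would then be the better first screen, with netting to confirm. Meanwhile, filter three 1 to 2 litre samples at key sites before wading in, include a daily field blank, and freeze the filters for later testing.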